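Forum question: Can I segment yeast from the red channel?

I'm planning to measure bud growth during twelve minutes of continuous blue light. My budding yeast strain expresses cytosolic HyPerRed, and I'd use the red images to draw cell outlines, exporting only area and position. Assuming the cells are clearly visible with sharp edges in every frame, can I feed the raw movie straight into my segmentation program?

Yes, you can. Trouble arises when HyPerRed brightness is used to infer peroxide. In budding yeast under continuous blue light, the signal is briefly steady and then fades even as peroxide rises. For that purpose, you would normalize each cell to its starting value and divide by the normalized mean of identically imaged cells carrying the insensitive C199S variant.

You are exporting only geometry, and your edges remain clear throughout. Since no peroxide level is being read from brightness, you need no C199S reference. Segment the raw frames and measure bud growth as usual.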